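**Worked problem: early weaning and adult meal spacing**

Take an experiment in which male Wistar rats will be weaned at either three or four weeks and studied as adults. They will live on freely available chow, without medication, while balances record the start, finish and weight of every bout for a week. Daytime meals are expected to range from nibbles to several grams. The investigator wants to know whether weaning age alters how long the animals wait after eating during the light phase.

The traditional measure is the satiety ratio, the interval after the first meal divided by the size of that meal. In male Wistar rats feeding freely on chow in the light, it mispredicts waits over a wide range of meal sizes. Gut fullness, calculated from the whole intake record, predicts them better and should be the basis of this comparison.

First, arrange each rat's bouts in time order. Find a long pause and set fullness, x, to zero at its end. Keep every later bout in the calculation, including those at night, so that food eaten just before lights-on is counted.

Second, calculate what remains at the start of each bout:

x_start = max(0, √x_previous_end − k × gap/2)²

Here x is in grams, gap is the seconds elapsed since eating stopped, and k is 0.00055 for male Wistar rats on chow.

Third, add the new food:

x_end = x_start + grams eaten

For example, a rat that stops eating with 4 g on board and returns 2,000 seconds later retains (2 − 0.55)², or about 2.1 g. A further 1 g brings it to about 3.1 g.

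Fourth, pair the fullness at the end of each light-phase meal with the interval that follows. Leave night meals out of this fit. Fullness still predicts intervals in darkness, but they depend on it much less, and its advantage over the ratio is not established there.

Fifth, pool the animals within each weaning group and fit interval = a + b × fullness at meal end. Expect a broad cloud of points, so that the line describes the average wait much better than any single one.

Finally, choose fullness values that both groups actually reach and calculate each group's predicted interval at those values. Report the difference between these predictions as the effect of weaning age on the wait at matched fullness.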